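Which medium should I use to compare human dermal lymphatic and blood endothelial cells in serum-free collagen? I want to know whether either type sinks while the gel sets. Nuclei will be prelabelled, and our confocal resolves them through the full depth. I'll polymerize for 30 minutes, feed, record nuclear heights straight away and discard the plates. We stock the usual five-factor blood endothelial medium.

Missing deep cells would be the usual concern, but your microscope covers the whole gel.

Lending one cell type's medium to another can skew a comparison, because common conditions seldom suit everyone equally. Fly strains in sealed wells can seem to age differently, probably just because some tolerate condensation badly. Your stock medium leaves lymphatic cells mostly as unstable-looking cords, and people wanting tubes add forskolin, IBMX, SB239063 and tubacin.

However, that difference develops during culture, and your cells' heights are decided before any medium arrives. They might well make poor tubes later without changing your answer. Use the stock medium for both, take stacks at matching positions, and compare the height distributions.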